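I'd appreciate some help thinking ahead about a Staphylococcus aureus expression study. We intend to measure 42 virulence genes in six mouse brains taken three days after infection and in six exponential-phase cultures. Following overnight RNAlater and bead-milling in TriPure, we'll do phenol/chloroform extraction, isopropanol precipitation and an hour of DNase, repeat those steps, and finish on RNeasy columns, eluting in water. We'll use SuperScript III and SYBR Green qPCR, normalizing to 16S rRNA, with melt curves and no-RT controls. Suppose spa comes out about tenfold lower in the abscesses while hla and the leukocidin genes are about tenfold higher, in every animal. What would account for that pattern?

Each tenfold change is about 3.3 cycles, so the toxin transcripts have moved a hundredfold, or 6.6 cycles, relative to spa.

Carried-over phenol, salts or brain lipids could inhibit the reactions. However, two extractions and a final column should leave little, and shared inhibition largely cancels against 16S. Any remaining reference error would shift all targets in the same direction. Producing this pattern would require gene-specific inhibition differing by over six cycles in every animal, which is implausible.

Bacterial template could also run short. Roughly 10⁶ to 10⁷ bacteria would contribute tens to hundreds of nanograms of RNA among several hundred micrograms of mouse RNA. A microgram of the mixture would still represent thousands of bacteria or more, enough for well-expressed genes, although rare transcripts may approach the detection limit. Exceeding the column's capacity of about 100 μg would reduce yield without favouring toxin messages over spa.

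The likeliest explanation is a real regulatory shift. Exponential-phase cultures express surface proteins such as protein A strongly. In a dense, confined abscess, autoinducing peptide accumulates and activates agr, whose RNAIII represses spa, promotes hla expression and relieves Rot repression of the leukocidins. SaeRS, responding to neutrophil signals, probably adds to toxin induction. Raised RNAIII and saeP would support this reading, and a post-exponential culture would show how much of the shift reflects density and growth phase alone.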